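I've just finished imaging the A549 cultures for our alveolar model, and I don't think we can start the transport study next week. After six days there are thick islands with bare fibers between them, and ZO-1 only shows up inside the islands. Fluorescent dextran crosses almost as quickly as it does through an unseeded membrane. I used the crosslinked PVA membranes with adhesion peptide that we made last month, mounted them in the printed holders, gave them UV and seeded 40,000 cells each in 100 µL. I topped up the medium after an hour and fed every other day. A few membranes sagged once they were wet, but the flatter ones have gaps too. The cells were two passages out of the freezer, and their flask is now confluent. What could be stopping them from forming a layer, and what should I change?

My best bet is that too few cells attached evenly, and those that did found each other more adhesive than the PVA. Thick islands suggest too little accessible peptide. If it was simply blended, it probably leached out, since crosslinking stabilizes the fibers without securing the peptide. UV damage is less likely. Seeding comes next: topping up after an hour can dislodge cells, and sagging pools them, though it can't explain the flat membranes. Large pores could also prevent bridging. The confluent flask argues against bad cells, and the gaps explain both the ZO-1 and dextran results.

If yours are peptide-blended PVA/poly(acrylic acid)/glutaraldehyde cured in HCl vapor, soak cured, never-wetted membranes in 1 M NaOH (corrosive) for 12 hours to retain the peptide, then wash with medium until the pH matches fresh medium. This must be their first soak, as it can't restore lost peptide. It may not suit other formulations or alkali-sensitive peptides, and retention over weeks is uncertain.

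I'd postpone transport and run a small attachment test. Compare your current membranes with NaOH-treated ones (with and without peptide) and ones coated in fibronectin (20 µg/mL) or collagen I (50 µg/mL), topping up at either one or four hours. Stain nuclei and actin at 24 hours. Peptide-dependent rescue by NaOH implicates leaching. Rescue by coating implicates the surface, while rescue by waiting implicates seeding. PVA adsorbs protein poorly, so if none helps, try covalently attaching peptide or collagen. Take a z-stack too, since cells down inside the mat mean you need finer, denser fibers. Cells on plastic beside a spare holder will reveal any toxicity from the print, which calls for more washing and curing or another material.

For the next run, hydrate membranes overnight, after any NaOH step and before clamping, so they stay taut. Seed about 150,000 to 250,000 well-dispersed cells per cm², since 40,000 only suits roughly 0.2 cm² at that density. Keep the underside wet, check that the suspension doesn't drain around the edge, and top up gently after three to four hours. Allow seven to ten days, confirming coverage on a spare membrane. Clamping impermeable film in one holder and adding dextran will expose any seal leaks.

Seed commercial 0.4 µm PET inserts now as your benchmark and fallback. Even confluent A549 cells form a weak barrier, usually only tens of ohm·cm², so if the study needs tight paracellular resistance, use hAELVi or dexamethasone-treated NCI-H441 cells.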